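To keep the body from walling off a gel implant in scar, engineers grow water-attracting chains on its surface. Very short chains can do the job. Let them grow into a thick layer and the surface wets beautifully, yet scars worse than an uncoated one, probably because it has become rough.

Now take DNA origami, tiny shapes folded from a long strand. Building sulfur into that strand helps them last in serum, up to a point. Beyond it they fold wrongly and break down easily, possibly because the strands grip less well. Two unrelated mechanisms give one curve, which rises and then drops.

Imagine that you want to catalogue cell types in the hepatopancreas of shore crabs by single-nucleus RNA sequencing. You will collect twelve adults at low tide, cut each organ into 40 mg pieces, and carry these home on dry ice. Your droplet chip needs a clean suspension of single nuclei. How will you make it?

You have a dial to set, the harshness of lysis, and no assurance that the customary setting is on the rising side of the curve. Past the top, further treatment just degrades what you have. Think of detergent as the chain length or the sulfur. It could give you a beautifully dispersed sample with hardly a sound nucleus in it.

Those engineers need a little of their treatment, but you may need none. In frozen shrimp hepatopancreas, nuclei are released by thawing in salt-Tris buffer, and the usual Tween-20 can wreck them, probably because they have lost their cover. That observation is qualitative, and crabs need their own check. So thaw a spare piece in 1 mL of cold buffer without detergent, mince for one minute, pipette for one, and filter through 40 µm and then 20 µm mesh. Stain it beside a Tween-treated piece, and go without detergent if that gives at least as many free, unblebbed nuclei.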